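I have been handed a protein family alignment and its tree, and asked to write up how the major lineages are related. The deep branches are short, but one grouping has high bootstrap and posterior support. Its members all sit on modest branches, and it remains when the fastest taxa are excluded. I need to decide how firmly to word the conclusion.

Those modest branches could be the reason for the grouping. If quicker lineages pull together, the slow remainder clusters on ancestral residues, even after the extremes are gone. My real question is whether slowness alone predicts membership.

I need measures that do not assume this topology. I will tally unique changes in columns conserved in all but one or two sequences. I will also make 100 random sequences matching the alignment's length and mean composition, and place each separately by parsimony with 20 random addition orders. Wherever they land is likely to be divergent.

Repetition matters most, since the worst branches conceal the next worst. I will discard anything drawing 5% or more and rerun, roughly four times, relying on rank once chance approaches that rule of thumb. Then I will redo both measures with just the slowest representative of each surviving lineage.

If my group keeps coming last, I will write that it cannot be distinguished from artifact, without calling it false. If it cuts across divergence and function and withstands model changes, I will accept it provisionally.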